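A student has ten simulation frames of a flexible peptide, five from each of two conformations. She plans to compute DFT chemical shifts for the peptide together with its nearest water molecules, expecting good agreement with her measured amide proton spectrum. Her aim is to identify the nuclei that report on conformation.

**1. Why might her realistic model defeat her aim?**

Every frame traps its waters differently, so shifts vary even within one conformation. With so few frames, the two distributions can broaden until most nuclei overlap. Matching the spectrum on average does nothing to prevent this.

**2. What should she do instead?**

She should relax the peptide within frozen waters, delete them, and compute shifts in a continuum such as COSMO (ε = 78.4). Amide protons will be underpredicted, but subtraction removes a constant error, whereas it cannot remove scatter. She should also try fast predictors such as SPARTA+ first, since they can rival or surpass DFT for this purpose.

**3. How should she choose nuclei and check her choice?**

Atom type offers no shortcut, so she should calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2] for all nuclei, using each conformation's standard deviation s, and accept values above 3.29. The approach has a mixed record across laboratories, so anyone using it should compare that denominator with and without waters for a few residues.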